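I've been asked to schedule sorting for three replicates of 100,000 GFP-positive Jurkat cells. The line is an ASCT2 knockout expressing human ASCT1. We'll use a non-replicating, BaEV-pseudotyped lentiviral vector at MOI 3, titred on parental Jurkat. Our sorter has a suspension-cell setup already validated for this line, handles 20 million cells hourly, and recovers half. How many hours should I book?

Clogging is the obvious worry, but the setup is validated.

The booking, though, rests on an efficiency inherited from different material, and such estimates flatter anything that lacks the original's advantage. Polymer doses scaled from long chains can fail to clump coated beads with short chains, possibly because those penetrate the coating. My inherited advantage is entry through ASCT2, so I'd probably book too little time.

In HEK293T, human ASCT1 alone supports fusion but gives only about 0.05–0.3% BaEV transduction at this MOI, around a thousandfold or greater loss of titre. For Jurkat that is only a suspicion, but it would mean 3–20 hours per replicate.

Before booking, I'll test several doses on this clone, with parental and receptor-free controls. Hours per replicate will be 100,000 divided by the product of net positive fraction, 0.5 and 20 million. If that's unaffordable, I'll request a VSV-G version.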